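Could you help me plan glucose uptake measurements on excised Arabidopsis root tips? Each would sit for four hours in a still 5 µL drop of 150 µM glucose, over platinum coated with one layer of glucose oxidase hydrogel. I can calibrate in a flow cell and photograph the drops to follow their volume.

Expect the sensor's peroxide to pile up and pass for extra glucose. Check with root-free drops and an electrode coated without enzyme.

If there's plenty, my first shot would be to model it. Subtract background, multiply current by the fraction of the drop remaining, and fit a·exp(−kP·t) + c·exp(−k·t). My opening guess is that the quicker rate is k, glucose loss to root and sensor together, leaving kP for peroxide clearance. Collect root drops at several times for a separate glucose assay, and keep the fit only if they agree.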